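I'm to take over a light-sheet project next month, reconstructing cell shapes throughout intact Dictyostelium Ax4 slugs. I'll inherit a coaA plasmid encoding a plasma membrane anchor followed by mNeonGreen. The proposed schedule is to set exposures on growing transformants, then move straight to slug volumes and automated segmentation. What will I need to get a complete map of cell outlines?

Each outline in a volume comes from a cell whose tag is still fluorescent after development. With an Ax4 plasmid and mNeonGreen in last place, most of that fluorescence can be gone by the slug stage, whichever microscope I use. I could easily blame the gaps on light scattering and waste days realigning the sheet.

Some labs fare better with this tag than others, so I'll test before cloning. I'll record growing cells and about ten entire slugs with the same power and exposure, and subtract the background from untransformed samples. I'll pay attention to the surface layers, where depth is a poor excuse for darkness. A few beautiful outlines won't satisfy me.

If membranes stay labeled across the slug, I'll keep the plasmid. If they don't, I'll substitute Achilles in the same vector and compare a reversed fusion too, provided the anchor tolerates it. If everything fades, I'll go through the promoter, plasmid, anchor and optics. I'll build the segmentation around the version that stays bright and on the membrane.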